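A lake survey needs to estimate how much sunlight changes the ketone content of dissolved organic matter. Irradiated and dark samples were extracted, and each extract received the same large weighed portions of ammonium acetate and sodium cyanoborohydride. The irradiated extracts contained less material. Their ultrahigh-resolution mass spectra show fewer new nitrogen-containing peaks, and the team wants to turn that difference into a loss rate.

A hasty rate could mistake overdosing for ketone loss. Product signal reflects ketone abundance multiplied by conversion. Conversion depends on reagent per sample oxygen, where oxygen millimoles equal milligrams × oxygen fraction / 16. Smaller samples therefore received higher doses, and a fivefold overshoot can roughly halve labeling. Equal conversion cannot be assumed.

Because that decline is unexplained and thinly documented, test both materials at 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents, with reagent-free controls. Compare them where nitrogen-containing signal and extracted nitrogen peak, using equal reaction times. Conversion remains incomplete, so any rate is approximate.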